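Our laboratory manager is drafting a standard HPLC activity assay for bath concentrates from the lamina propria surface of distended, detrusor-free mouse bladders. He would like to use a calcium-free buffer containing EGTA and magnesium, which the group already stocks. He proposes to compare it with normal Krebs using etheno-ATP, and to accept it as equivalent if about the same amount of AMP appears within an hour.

The acceptance rule is the part to change, because this buffer can pass it while altering both activities. In these concentrates it increases ATP breakdown and decreases ADP breakdown. Extra ADP accumulates from ATP, and ADP given directly produces no detectable AMP. Nevertheless, the AMP obtained from ATP looks much as it normally does.

Equivalence should be judged on loss of ATP and loss of ADP, each supplied in its own reaction. The picture is mixed from one lab to another, so he should establish it here with the following procedure.

1. Harvest the enzymes in normal Krebs-bicarbonate with 1.8 mM Ca²⁺ and 1.2 mM Mg²⁺ at pH 7.4, which keeps release independent of the assay buffer.
2. Prepare three pools, each large enough for four 2.9 ml portions. Reduce every portion to about 80 µl on a 10 kDa filter.
3. Rinse two portions per pool twice with 2.9 ml of calcium-free buffer containing 1.2 mM Mg²⁺ and 5 mM EGTA. Treat the other two identically with normal buffer, since rinsing itself may sacrifice activity. Keep both buffers at pH 7.4, and finish at 200 µl.
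4. Within each pair, start one reaction with 2 µM etheno-ATP and the other with 2 µM etheno-ADP, at 37°C.
5. Quantify the substrate and every product at 0, 10 and 60 minutes. If little ADP is consumed in normal buffer, repeat with more concentrated material before scoring that activity.

If ATP goes faster and ADP goes more slowly, the written protocol should tell users to expect ADP buildup in the EGTA buffer. Any other outcome should be recorded as the dependence that applies to our preparation. My recommendation is to hold the draft and select its buffer once both substrates have been tested.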